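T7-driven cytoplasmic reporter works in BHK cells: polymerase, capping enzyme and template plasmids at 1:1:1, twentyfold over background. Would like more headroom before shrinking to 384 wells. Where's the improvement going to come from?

My best bet is the plasmid ratio, since template is often limiting before polymerase is.

1. Keep total DNA constant and compare 1:1:1 with 1:1:2, 1:1:4 and 1:2:4 (polymerase, capping enzyme, template), reading at 24 and 48 hours.
2. Run a no-polymerase control for each. If it sits well above untransfected cells, cryptic transcription from the template is limiting your window, and an upstream poly(A) signal can help.
3. If signal plateaus, work on translation. An encoded poly(A) tail helps, and an EMCV IRES bypasses inefficient capping.
4. If wells vary, try BSR-T7/5 cells, which stably express the polymerase.

Transfect in bulk, then dispense into white 384-well plates. Twentyfold may already be enough, so run a pilot plate and aim for a Z′ above 0.5.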